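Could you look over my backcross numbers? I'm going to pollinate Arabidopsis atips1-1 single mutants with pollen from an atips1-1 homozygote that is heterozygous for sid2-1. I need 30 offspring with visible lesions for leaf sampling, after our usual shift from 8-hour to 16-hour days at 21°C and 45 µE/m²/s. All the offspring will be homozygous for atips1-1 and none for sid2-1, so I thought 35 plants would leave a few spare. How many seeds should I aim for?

Aim for enough seed to raise 80 plants. Half your offspring will inherit sid2-1, and although it is normally recessive, one copy prevents visible lesions in atips1-1. Your 35 plants would give only about 17 or 18 to sample.

1. Set the lesioned fraction at p = 0.5. For about 97.5% confidence, you need Np − 2√(Np(1−p)) ≥ 30. At N = 80, the left side is about 31.

2. Divide 80 by your germination fraction. If that is 0.8, for instance, pollinate enough flowers to collect 100 seeds.

3. Grow atips1-1 controls alongside, matched for age, light and day length. Induce on schedule, as older plants form fewer lesions.

4. Score at about four days. If the controls are clean, correct the induction before interpreting the cross.

5. Don't label the clean offspring as double homozygotes, which this cross cannot produce. Use PCR to confirm any you keep as heterozygotes, and take your 30 samples from the lesioned half.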